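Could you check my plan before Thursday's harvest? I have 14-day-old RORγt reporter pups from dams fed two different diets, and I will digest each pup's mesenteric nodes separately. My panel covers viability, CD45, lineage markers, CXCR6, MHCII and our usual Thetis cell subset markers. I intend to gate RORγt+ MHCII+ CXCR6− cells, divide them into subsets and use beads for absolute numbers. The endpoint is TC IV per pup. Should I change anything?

Your gate suits this endpoint. Requiring RORγt causes trouble when the target is total TC I, the subset that expresses the least of it. In mesenteric nodes at this age, a reporter gate loses close to half of those cells, so they have to be counted as lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells whatever their reporter signal. You are counting TC IV, which, like TC II and TC III, express enough RORγt for conventional gating.

Go ahead as follows.

1. Collect and digest the nodes in the same way for both diets, and record what fraction of each suspension you stain.
2. Add a known number of counting beads to each tube after the last wash.
3. Select live, single, CD45+ cells.
4. Remove cells bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, along with Siglec-F-high cells.
5. Retain CXCR6− cells, which removes lymphoid tissue inducer cells.
6. Gate RORγt+ MHCII+ cells, taking the reporter threshold from a pup that carries no reporter.
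7. Identify TC IV with your established subset markers, using the same boundaries in both groups.
8. Calculate TC IV per pup as gated events × (beads added ÷ beads acquired) ÷ fraction stained.

Report a value for every animal and keep track of its litter, since the diet was given to the dam. State the gating sequence in your methods so that readers can compare your numbers with other conventional counts.

Your subset plots will also show some TC I. If you include them in a figure, label them RORγt+ TC I. The TC IV comparison needs no additional gate or correction.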